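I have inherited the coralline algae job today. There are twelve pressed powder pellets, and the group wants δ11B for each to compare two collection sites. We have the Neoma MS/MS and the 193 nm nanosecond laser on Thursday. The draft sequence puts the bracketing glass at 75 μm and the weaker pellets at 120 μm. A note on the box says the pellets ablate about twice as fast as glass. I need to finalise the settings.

My instinct says that extra material loads the plasma and lowers δ11B, but on this machine those 120 μm spots should push it up. Should I shrink them to balance ablated mass instead? No, equal diameters work best even for fast pellets, and I would lose precision. I'll try 75 μm throughout, with identical laser settings. If the weakest pellet needs more, the glass gets the same enlargement and I recheck secondary standards. The effect isn't widely established, so I'll also run one pellet at three sizes against fixed glass spots.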